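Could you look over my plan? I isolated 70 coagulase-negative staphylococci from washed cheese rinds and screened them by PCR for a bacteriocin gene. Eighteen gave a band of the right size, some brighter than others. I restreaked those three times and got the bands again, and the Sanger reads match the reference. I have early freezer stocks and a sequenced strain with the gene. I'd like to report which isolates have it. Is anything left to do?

Yes, you need to measure how much of the gene each isolate contains. Template a thousandfold or more below carrier level can give a band, persist through restreaking, and sequence perfectly.

Extract DNA from early purified cultures. Run replicate qPCRs on equal inputs for your gene and single-copy *tuf*, including your sequenced carrier, a noncarrier, and an extraction blank. Check the melting curves, and get each assay's E = 10^(−1/slope) from Cq plotted against log10 template. Then calculate R = E_target^ΔCq_target / E_tuf^ΔCq_tuf, where ΔCq is the carrier's Cq minus the isolate's.

Plot log R. Values near 1 support carriage, while values around 0.001 or lower should be reported as trace signals. For anything between, test several separate colonies. Repeat over about five passages to see whether the level holds.

These boundaries rest on limited evidence, so sequence the genomes of representative and doubtful isolates. Look in both assemblies and raw reads for the gene, with recognizable flanks and at least roughly chromosomal depth.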